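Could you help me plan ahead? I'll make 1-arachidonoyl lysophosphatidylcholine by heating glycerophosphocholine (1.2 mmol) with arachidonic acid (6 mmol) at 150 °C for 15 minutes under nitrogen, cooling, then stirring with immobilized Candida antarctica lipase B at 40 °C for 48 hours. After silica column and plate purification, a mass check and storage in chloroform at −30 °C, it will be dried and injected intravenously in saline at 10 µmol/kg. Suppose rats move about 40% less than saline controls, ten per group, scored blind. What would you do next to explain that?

The obvious reading is that 1-arachidonoyl LPC reduces movement. Acyl migration could undo that assignment if it left mainly the sn-2 isomer, which your mass check cannot distinguish. However, equilibrium favours sn-1 by roughly nine to one, and both heat and silica promote equilibration, so sn-2 should be minor.

I would next run a dose response and time course alongside equimolar oleoyl LPC, arachidonic acid and glycerophosphocholine, to find which part of the molecule matters. Then test whether a CB1 antagonist or cyclooxygenase inhibitor prevents the effect, including blocker-only groups. Rotarod performance, temperature and blood pressure will help characterize the slowing. You can plan all this on the basis that you injected predominantly the sn-1 compound.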